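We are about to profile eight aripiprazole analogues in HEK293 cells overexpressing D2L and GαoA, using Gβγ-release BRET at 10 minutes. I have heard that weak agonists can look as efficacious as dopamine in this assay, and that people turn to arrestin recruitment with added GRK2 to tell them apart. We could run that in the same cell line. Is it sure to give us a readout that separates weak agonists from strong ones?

Yes. In those cells, arrestin recruitment with added GRK2 separates weak from strong agonists, with maxima extending from about one tenth of dopamine's all the way to full. Analogues with similar efficacy will naturally still sit close together.

You heard correctly about GαoA as well. Very weak agonists can attain essentially the whole dopamine response while differing greatly in potency. The best bet for the cause is receptor reserve, with a little activation being enough to saturate the sensor. Labs disagree in what they see, though, so include aripiprazole itself and dopamine, up to about 10 µM, in both assays at 10 minutes. Any assay in which those two finish level cannot rank efficacy by plateau.

For recruitment, you can transfect a 10 cm dish with 5.5 µg YFP-β-arrestin2, 2 µg GRK2 and 0.25 µg D2L-NLuc. An analogue that is low there and full at GαoA is not thereby biased. Comparing dopamine-normalised log(τ/KA) between pathways is one option for examining that separately.

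Set up the arrestin assay and order your eight by its maxima.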